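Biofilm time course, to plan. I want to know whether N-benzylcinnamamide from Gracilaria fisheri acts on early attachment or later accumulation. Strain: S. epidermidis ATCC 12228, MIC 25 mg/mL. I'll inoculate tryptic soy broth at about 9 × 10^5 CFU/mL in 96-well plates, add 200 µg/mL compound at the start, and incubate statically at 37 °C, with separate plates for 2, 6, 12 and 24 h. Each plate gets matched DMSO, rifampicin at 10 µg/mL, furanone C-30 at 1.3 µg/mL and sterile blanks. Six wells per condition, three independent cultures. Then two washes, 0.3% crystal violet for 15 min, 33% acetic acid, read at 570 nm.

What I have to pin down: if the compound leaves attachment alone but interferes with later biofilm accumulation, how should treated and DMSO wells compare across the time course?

Treated and DMSO wells should stain about equally at 2 h and probably still be close at 6 h. They should separate by 12 h and differ most around 24 h, as the DMSO signal climbs and the treated signal lags or levels off.

Early crystal violet staining mostly measures cells that have attached, while later staining adds the biomass built on that layer. An attachment inhibitor would leave a deficit from the first plate onwards.

Could a late gap simply mean fewer bacteria grew? That would require appreciable growth inhibition at 200 µg/mL, which is 1/125 of the 25 mg/mL MIC. Slowing is a realistic concern at a half or a quarter of the MIC, but unlikely this far below it, and the solvent is matched. Rifampicin at 10 µg/mL will suppress growth, so those wells should stay near the blanks throughout.

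I'll compare blank-subtracted readings at each time, expecting modest absolute values because ATCC 12228 forms a thin biofilm. Early overlap followed by a reproducible gap would indicate an effect on accumulation.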